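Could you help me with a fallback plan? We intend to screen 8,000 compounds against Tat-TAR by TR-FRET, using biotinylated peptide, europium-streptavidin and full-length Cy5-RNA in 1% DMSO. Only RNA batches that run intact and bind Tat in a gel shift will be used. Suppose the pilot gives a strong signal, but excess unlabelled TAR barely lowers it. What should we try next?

Most people would blame degraded or misfolded competitor, but your gel shift would catch that. What it leaves untested is the assembly in the well, where the partners carry detection equipment. Added bulk or stickiness can change what a molecule touches, even when it passes an easier test. Cell biologists see this when a fluorescent fusion covers for the loss of its own native protein but cannot replace a relative, although the untagged protein does both. The tag possibly limits its activity or access to partners.

Your attachment is biotin with streptavidin, and with Tat-TAR it produces extra signal that doesn't need the binding site. Clustering on streptavidin is a plausible, unproven explanation. Real inhibitors would look as feeble as your competitor, and you would discard them.

Change the detection system next, and accept a dimmer assay that can be displaced. Neither piling on competitor nor transferring biotin to the RNA cures this. Order N-terminal FLAG peptide and europium anti-FLAG, and shorten the Cy5-RNA to the 31-nucleotide hairpin, because full-length TAR keeps much more signal without its bulge. Start with 50 nM of each partner and 2.5 nM antibody, and expect only about five to ten times background. Commit the library once bulge-deleted RNA and arginine-substituted peptide each lose most of the signal, and unlabelled wild-type partners compete while unlabelled mutants don't.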